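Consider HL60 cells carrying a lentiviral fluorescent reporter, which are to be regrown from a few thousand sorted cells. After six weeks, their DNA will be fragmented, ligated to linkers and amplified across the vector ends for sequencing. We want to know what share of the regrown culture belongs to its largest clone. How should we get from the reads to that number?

The usual approach filters BLAT alignments at 95% identity in adapted INSPIIRED and counts corrected shear lengths, but either step can shrink the largest clone.

Write its fraction as f = n/(n + m), where n is its count and m covers all other sites. Its reads share one flank. If they score below the cutoff, as occasionally happens, n nearly vanishes and the remainder looks polyclonal. Hence, refilter at 95%, 80% and no cutoff, looking for jumps. Compare pipelines as well, since some loss can persist at every setting. If a site is being lost, use the whole BWA-based IS-Seq package, with its libraries and mapping-quality threshold 0.

Next, n must grow in proportion to the clone. Shear-length counts can fall behind, probably because distinct lengths run out, so three quarters can read as half. Linker unique molecular identifiers (UMIs) and raw reads come much closer, though up to about ten percentage points low.

Test the counts on known mixtures, including 50% and 75%. Since uneven PCR can bias reads, calculate a large clone's f from UMIs.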